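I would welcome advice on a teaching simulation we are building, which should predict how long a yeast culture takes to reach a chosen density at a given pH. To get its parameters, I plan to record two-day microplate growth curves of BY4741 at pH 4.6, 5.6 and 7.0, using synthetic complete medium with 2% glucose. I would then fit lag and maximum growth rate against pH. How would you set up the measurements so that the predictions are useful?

Your choice of medium will matter more than your fitting routine. In standard ammonium sulfate medium, yeast lowers the pH to about 3.5 over two days, so you would fit parameters to pH values the cells had left behind. Buffering harder puts a different error into the model. Citrate-phosphate at only 35 mM produces a long lag at pH 7, which your simulation would blame on neutrality itself. Urea alone without buffer gives a long lag and slower growth.

Here is how I would proceed.

1. Make a common base with equal weights of ammonium sulfate and urea, 2.5 g of each per final liter. Include 20 g glucose, your complete supplement and 1.7 g yeast nitrogen base that contains neither amino acids nor ammonium sulfate. With dilute buffer, this pairing grows normally and steadies pH better than either nitrogen source alone.

2. Split it three ways and add citrate-phosphate at a tenth of full strength. Per liter, the volumes of 1 M Na₂HPO₄ and 1 M citric acid are 9.4 and 5.3 mL for pH 4.6, 11.6 and 4.2 mL for pH 5.6, and 16.5 and 1.8 mL for pH 7.0.

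3. Fine-tune each with one of those stocks, bring it to volume and pass it through a sterilizing filter. Heating would decompose the urea.

4. Inoculate all three from the same preculture at the same density, and collect your curves.

5. Pool replicate wells at the end and measure the supernatant pH. The drift to expect, as known from shake flasks, is a drop of 0.1 to 0.2 at the acidic settings and as much as 0.5 at neutrality.

6. Extract lag and maximum rate from each curve, and store both the starting and final pH with them.

You could tighten the two acidic conditions with five times as much buffer without harming growth, but that would bring back the lag at pH 7. Since you are comparing across pH, keep all three at one-tenth strength and fit the simulation to those curves.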